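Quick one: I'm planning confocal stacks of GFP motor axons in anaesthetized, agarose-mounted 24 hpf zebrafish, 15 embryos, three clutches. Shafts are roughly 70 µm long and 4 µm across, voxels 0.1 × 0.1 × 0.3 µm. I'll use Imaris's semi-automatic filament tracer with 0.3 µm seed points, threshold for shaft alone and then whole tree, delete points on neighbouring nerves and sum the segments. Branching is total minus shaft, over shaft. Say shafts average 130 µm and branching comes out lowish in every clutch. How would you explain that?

A traced length of 130 µm for a shaft of roughly 70 µm needs explaining before any biology does. Agreement between clutches cannot validate it, because every clutch passes through the same tracer settings.

The suspect step is seeding. A 4 µm shaft is about thirteen times wider than a 0.3 µm seed, and these voxels resolve brightness variations across it. Seeds can therefore land all over the shaft, and the tracer joins them with zigzags and false side segments. Deleting points on neighbouring nerves leaves these untouched. Just thirty 2 µm spurs would supply the extra 60 µm, which is entirely plausible. Real curvature would have to nearly double the path, which is unlikely for these fairly straight axons.

If both tracings contain similar false length, it cancels in the subtraction but remains in the denominator. For illustration, 35 µm of real branches would score 0.27 instead of 0.50. Different thresholds make the cancellation imperfect.

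The likeliest explanation is therefore overtraced shafts, which depress branching to roughly half its true value. Overlay several traces on the raw stacks and compare them with manual centrelines. Then trace each shaft as one unbranched path, using seeds near its diameter, and reserve fine seeds for branches that visibly leave it.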